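Biological functions share their hardware, so when you take one away, another often goes with it, and you overrate the first.

Take the RNA-binding protein TDP43. Replace all the aromatic residues in its disordered segments, and it stops making droplets and splices badly. Are droplets needed, then? Change only the phenylalanines, and droplets still go while splicing largely survives. The broad change also removed two tryptophans with a separate role.

Or take 53BP1, which helps repair DNA. You turn phosphorylation sites into alanines to ask what the phosphates do. Some lie beside docking motifs, and binding there weakens, probably because the partner contacts those neighbours too. Small losses accumulate, and you blame the missing phosphates.

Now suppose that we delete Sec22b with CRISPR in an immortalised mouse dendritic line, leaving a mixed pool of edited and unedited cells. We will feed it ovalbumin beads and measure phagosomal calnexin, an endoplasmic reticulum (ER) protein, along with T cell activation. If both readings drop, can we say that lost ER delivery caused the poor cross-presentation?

We have removed a whole transport protein and followed just one consequence. Two readings can fall together because they depend on the same machinery, without either causing the other. Deletion is our sweeping substitution, ER delivery is our droplet or phosphate, and we may be giving it too much weight. What are our tryptophans?

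You couldn't guess, but there is a candidate. In primary mouse dendritic cells, Sec22b shRNA can wipe out most storage endosomes bearing IRAP and syntaxin 6, with ER and lysosome markers undisturbed. And cells lacking IRAP mature their phagosomes early and cross-present poorly even though ER proteins still arrive. The endosome loss might be peculiar to that hairpin, so we have to test our knockout.

Stain the pool for Sec22b, IRAP and syntaxin 6, and relate both markers to Sec22b one cell at a time, with unedited neighbours as the reference. If edited cells lack those endosomes, hold back the causal claim, and compare phagosome maturation and calnexin delivery with an IRAP knockout.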